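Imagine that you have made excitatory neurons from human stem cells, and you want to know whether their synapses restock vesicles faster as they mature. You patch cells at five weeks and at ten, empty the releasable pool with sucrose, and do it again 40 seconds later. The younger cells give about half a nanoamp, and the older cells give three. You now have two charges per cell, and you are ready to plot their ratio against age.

Before you do, ask whether the electrode was equally good both times. Sucrose can itself push up access resistance, perhaps to double its starting value. Support for that number is slim, so you will have to check your own cells.

Suppose the pool refills perfectly. The second peak over the first is then about 1/(1 + I × ΔR/V), where I is the first peak, ΔR is the extra uncompensated resistance, and V is the driving force. Put in ten megohms and seventy millivolts. Your young cells give 0.93, and your old cells give 0.70. Charge is usually distorted less, but you could conclude that maturation slows refilling when it does nothing of the kind.

So, a tenth of a second before each pulse, step down five millivolts and divide that step by the peak capacitive current. Report both resistances, and compensate where you can. Call the raw ratio relative recovery. With amplitudes this different, also recalculate each trace as I/(1 − I × R/V), using magnitudes and uncompensated resistance, as a rough test of whether the age difference survives.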